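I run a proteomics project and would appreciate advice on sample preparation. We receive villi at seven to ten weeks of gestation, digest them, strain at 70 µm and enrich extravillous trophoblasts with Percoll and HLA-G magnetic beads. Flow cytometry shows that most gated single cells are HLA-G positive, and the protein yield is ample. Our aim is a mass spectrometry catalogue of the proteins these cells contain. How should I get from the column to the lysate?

Put a microscope check and a size separation between the two. Digestion breaks the syncytiotrophoblast covering the villi into multinucleated pieces, which are weakly HLA-G positive and can follow your cells all the way into the eluate. Lysing everything would add their abundant proteins to your catalogue. Your flow result cannot exclude this, because a single-cell gate can hide large objects that remain in the tube.

1. Recover the bound material in about 1 mL of cold buffer and hold it on ice.
2. Stain a sample with Hoechst and score several hundred objects by bright field and fluorescence. Distinguish small cells with one nucleus from bodies about 25–80 µm wide with 5–15 nuclei, and record the diameters of both.
3. Spread some suspension in a dish and lift out large bodies with a micropipette. Save them as a syncytial comparison sample. If they are scarce, clear the whole preparation this way.
4. At proteomics scale there may be too many to pick, so test a mesh between your measured sizes, probably near 20 µm. A 40 µm mesh lets the smaller pieces through. Filtration is not validated for this purpose, so examine both sides of the mesh for escaped fragments and lost large cells.
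5. Score the cleaned suspension. Zero fragments in 600 objects means fewer than about 0.5%, with 95% confidence. Set some aside for HLA-G and hCGβ staining.
6. Centrifuge at 300 × g for 5 minutes at 4°C, wash with 1 mL of cold PBS, centrifuge again, aspirate and lyse at once. Add washes if your bead buffer contains albumin.

In the final data, HLA-G should be prominent and hCGβ much lower than in the comparison sample. Placental lactogen and pregnancy-specific glycoproteins cannot settle the question of purity, since extravillous trophoblasts also make them.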